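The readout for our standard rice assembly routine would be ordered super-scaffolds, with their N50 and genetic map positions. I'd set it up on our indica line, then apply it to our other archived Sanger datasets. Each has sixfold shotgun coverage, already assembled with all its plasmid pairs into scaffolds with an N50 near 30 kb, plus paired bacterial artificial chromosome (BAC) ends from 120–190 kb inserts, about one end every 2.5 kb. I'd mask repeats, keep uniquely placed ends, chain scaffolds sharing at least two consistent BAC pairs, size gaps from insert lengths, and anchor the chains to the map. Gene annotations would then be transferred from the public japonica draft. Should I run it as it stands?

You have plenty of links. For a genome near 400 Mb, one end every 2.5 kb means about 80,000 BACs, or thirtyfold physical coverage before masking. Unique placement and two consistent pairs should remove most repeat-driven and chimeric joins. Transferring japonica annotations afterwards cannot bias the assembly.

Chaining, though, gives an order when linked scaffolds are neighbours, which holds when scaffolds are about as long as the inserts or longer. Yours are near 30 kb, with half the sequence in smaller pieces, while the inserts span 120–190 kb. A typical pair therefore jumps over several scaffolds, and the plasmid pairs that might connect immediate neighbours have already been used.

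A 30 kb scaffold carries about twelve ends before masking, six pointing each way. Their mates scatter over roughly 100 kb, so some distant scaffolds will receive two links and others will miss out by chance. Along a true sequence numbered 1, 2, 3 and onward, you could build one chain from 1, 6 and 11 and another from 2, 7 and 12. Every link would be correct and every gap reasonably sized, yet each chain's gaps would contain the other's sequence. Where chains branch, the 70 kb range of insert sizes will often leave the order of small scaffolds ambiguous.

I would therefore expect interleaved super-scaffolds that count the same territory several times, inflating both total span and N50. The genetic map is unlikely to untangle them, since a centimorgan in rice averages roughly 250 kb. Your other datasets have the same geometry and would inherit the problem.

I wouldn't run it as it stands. Any other treatment of the same BAC pairs inherits their scatter, so the useful question is what else you have that connects immediate neighbours. The japonica draft you planned to use for annotation can do that. It was assembled independently, so even if it is fragmented, many of its breaks will fall in different places from yours. Because the subspecies are largely collinear, a japonica scaffold matching the ends of two of yours gives their order and orientation.

Align your repeat-masked scaffolds to it first, and join those placed consecutively by unique matches, requiring at least two supporting pieces of evidence per join. Take only order, orientation and approximate gap sizes, so that every base remains indica. As those blocks approach the insert length, BAC pairs will begin to connect true neighbours. Add them at that stage, smaller inserts first, and then anchor to the map.

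Borrowed order can conceal a real rearrangement, so leave a join open wherever your genetic markers contradict it. Also compare the summed super-scaffold span with the expected genome size, since a large excess would suggest remaining interleaving. That is the routine I would carry to the other archived datasets that have a close, collinear relative.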